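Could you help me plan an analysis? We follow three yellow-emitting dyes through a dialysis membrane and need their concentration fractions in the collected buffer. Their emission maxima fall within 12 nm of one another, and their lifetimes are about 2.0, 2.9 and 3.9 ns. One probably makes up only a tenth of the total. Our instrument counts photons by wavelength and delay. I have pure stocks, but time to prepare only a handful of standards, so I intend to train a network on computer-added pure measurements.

A quick analysis could inflate one dye and report your minor dye as nearly absent, despite superb synthetic validation. Normalizing each matrix as a whole leaves small spectral differences for the network to rely on, and it then mistakes slight spectral deviations in real samples for composition. A more elaborate network is unlikely to cure that. Steps 5 and 6 matter most.

1. Record replicates of each pure dye in the dialysis buffer at matched exposure. Solvent affects both brightness and lifetime.
2. Remove background and keep each decay from its peak onward. A 10 ns window with 100 ps and 1 nm bins suits your lifetimes.
3. Divide each reference by its concentration to obtain P_k. Leave the brightness differences intact, so that the labels represent concentration fractions.
4. Generate M = Σ f_k P_k over the full range of fractions, drawing on different replicates. Normalizing channels before this step would corrupt the labels.
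5. **Exclude the dim wavelengths.** Find where fitted lifetimes begin to disagree widely between replicates, and use that single mask throughout. Otherwise the next step will inflate their noise.
6. **Bring every decay to the same height.** For each matrix, fit a smooth polynomial A(λ) through its channel maxima and calculate X(λ,t) = M(λ,t)/A(λ). All decays should begin near 1, leaving their shapes to carry the information.
7. Flatten X and train. Give measured samples the same background correction, cropping, masking and scaling.
8. Test this model and a whole-matrix version on your standards, including one with the minor dye at 10%. Overlay the standards' spectra and per-channel lifetimes on their synthetic counterparts to see which agree. Brightness-corrected lifetime phasors provide a further check.

Experience with this recipe is narrow, and the separate benefits of masking and rescaling are unknown. Quote the accuracy you obtain on your own standards.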